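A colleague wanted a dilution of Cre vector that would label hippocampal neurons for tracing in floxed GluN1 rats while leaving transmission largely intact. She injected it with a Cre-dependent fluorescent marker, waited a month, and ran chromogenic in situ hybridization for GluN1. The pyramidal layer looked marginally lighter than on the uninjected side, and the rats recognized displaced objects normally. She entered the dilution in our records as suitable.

That approval is premature. Nonlinear staining and normal behavior could conceal receptor loss in perhaps half the neurons, although that figure rests on slim mouse evidence. She should score cells individually across several rats. Record spontaneous currents near −77 mV in magnesium-free solution with 15 µM glycine and GABA blockers, then apply 20 µM NBQX. Positive cells keep slow events that 50 µM D-AP5 abolishes, while negative cells have only fast events, which NBQX removes. Provided essentially all uninjected control cells are positive, the negative fraction and its confidence interval should decide suitability.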